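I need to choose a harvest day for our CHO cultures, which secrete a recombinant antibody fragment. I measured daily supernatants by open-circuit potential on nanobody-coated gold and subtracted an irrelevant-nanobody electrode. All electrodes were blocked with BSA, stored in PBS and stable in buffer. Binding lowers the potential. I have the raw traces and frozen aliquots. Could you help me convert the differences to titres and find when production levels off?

Start by plotting the control's raw shift against culture day. Host proteins accumulate as cultures age, and protein contact can push a BSA-blocked control upward even if nothing stays bound. Buffer stability does not test for that. Since your binding signal is negative, subtraction would count the rise as product and could suggest too late a harvest.

1. Test spare controls with spent medium from nonproducing cells and with your full standard range. If these and your existing controls remain within blank scatter, use the data you have.
2. Otherwise, prepare new sensors and controls, and store them all in 10 nM lysozyme in 1× PBS at 4 °C overnight.
3. Rinse, take new baselines and repeat the challenge, since experience with this treatment is slim and may not extend to spent medium. Require flat controls and sensors that respond to product but not to unrelated protein. If lysozyme interferes, try other dilute protein blockers.
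4. Rerun the standards and aliquots, inspecting each electrode before subtracting. Read titres from the new calibration, and locate the plateau from those values.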